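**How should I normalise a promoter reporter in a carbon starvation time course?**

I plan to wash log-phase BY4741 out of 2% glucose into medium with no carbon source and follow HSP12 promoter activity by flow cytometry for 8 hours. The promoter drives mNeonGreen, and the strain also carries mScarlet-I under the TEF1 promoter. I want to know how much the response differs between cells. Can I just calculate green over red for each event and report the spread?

**Best answer**

That spread would mislead you. After this shift in BY4741, even constitutively expressed mNeonGreen turns dim and uneven, while mScarlet-I holds up. Your ratio can therefore drop and broaden with no difference in HSP12 activity.

Roughly a fifth of the cells also become strongly acidic. Acid may be quenching the green protein, but those cells survive less well too, and could be degrading or damaging it. Either way, you can avoid depending on green:

1. Rebuild the reporter so that HSP12 drives mScarlet-I, in a strain without the red reference. Don't add a green reference, which would put the same fault in your denominator.
2. Confirm that the new construct responds to a known stimulus, such as mild heat shock. A different fluorophore can change a reporter's performance.
3. Shift three cultures of a control strain expressing both proteins from matching constitutive promoters. Keep identically washed controls in ample glucose, and view single-cell distributions before the shift and at 4 and 8 hours.
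4. Gate on single cells. If you stain for dead ones, avoid propidium iodide, because it shares the red channel.
5. For each reporter cell, calculate **red fluorescence height / forward-scatter height (FSC-H)**. FSC-H measures size, which tracks constitutive expression. People do use this readout, though its accuracy hasn't been compared with that of the two-colour ratio.

Bear in mind that steady red can be protein left from before the wash, so it doesn't show that the promoter is still on.

Step 3 won't tell you why green fades, but it does tell you which readout to use. If green/red stays one narrow peak at its starting value, your original ratio is fine. If red stops tracking size as well, trust neither readout. If green dims or spreads while red still follows size, as you should expect here, report the spread of red/FSC-H.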